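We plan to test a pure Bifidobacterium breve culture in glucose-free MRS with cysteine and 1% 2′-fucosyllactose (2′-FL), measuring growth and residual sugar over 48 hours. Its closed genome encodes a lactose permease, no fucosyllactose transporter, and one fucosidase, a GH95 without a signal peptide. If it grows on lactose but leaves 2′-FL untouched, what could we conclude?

A negative from one set of conditions, despite a relevant gene, can mean that the conditions are hiding an ability. Clostridium perfringens, for example, can look negative on 2′-FL in Reinforced Clostridial Medium yet consume it in yeast-Casitone medium, for unknown reasons.

However, there must be an ability to hide. Enzyme and sugar have to meet, either because the enzyme is exported, as predicted in C. perfringens, or because the sugar is imported. Your strain has neither route, so it is not expected to grow alone on 2′-FL, and its GH95 gene casts no suspicion on the broth.

Go ahead without adding media. Report that it neither grew on nor depleted 2′-FL in this MRS, as expected for a strain with an intracellular fucosidase and no transporter.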